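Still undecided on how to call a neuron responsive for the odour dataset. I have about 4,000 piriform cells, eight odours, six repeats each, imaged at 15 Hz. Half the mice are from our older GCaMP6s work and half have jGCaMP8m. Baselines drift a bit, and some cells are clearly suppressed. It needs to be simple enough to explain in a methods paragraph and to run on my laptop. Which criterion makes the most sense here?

I'd use a two-sided test of each cell's mean response against its own odour-free activity. This handles suppression and adapts to each cell's noise and sensor kinetics.

1. For each trial, take mean neuropil-corrected ΔF/F over about 3 s from odour onset and subtract the preceding 2 s mean, which removes slow drift. Avoid deconvolution, which can hide suppression.
2. Average the six repeats.
3. Build a null distribution by repeating this with six random sham onsets in odour-free periods, 10,000 times per cell. Exclude the tails of earlier responses. Vectorised, this should take minutes.
4. Call a cell-odour pair excited or suppressed at two-sided p < 0.05/8, and call a cell responsive if any odour passes.

Run the same criterion on blank trials, if you have them, where under about 1% of pairs should pass. Also check that suppression survives weaker neuropil subtraction.

If odour-free time is scarce, use a paired t-test of response against baseline with false discovery rate control, accepting lower sensitivity. Avoid the signed-rank test, since six repeats cannot give a two-sided p below 0.031.

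Report the sensors separately, with mouse as the replicate, because they will detect different fractions of cells under any criterion. For tuning or decoding, keep all cells to avoid selection bias.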